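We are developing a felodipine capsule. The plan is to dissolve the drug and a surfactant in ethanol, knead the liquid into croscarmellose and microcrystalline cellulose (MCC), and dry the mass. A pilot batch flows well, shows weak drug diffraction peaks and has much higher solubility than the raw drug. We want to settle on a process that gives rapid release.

Solubility readings arise at equilibrium, and diffraction peaks arise from crystal order. Neither measures escape from a granule, which drying with MCC can slow or speed. It follows that addition order needs its own test.

Start by kneading the solution into croscarmellose alone, dry it, and then blend in MCC. This may double early release even where extra surfactant achieves nothing. Evidence comes from ezetimibe, and laboratories report mixed effects, so compare early dissolution against both a dry blend and the identical composition dried with MCC, matching granule sieve fractions.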